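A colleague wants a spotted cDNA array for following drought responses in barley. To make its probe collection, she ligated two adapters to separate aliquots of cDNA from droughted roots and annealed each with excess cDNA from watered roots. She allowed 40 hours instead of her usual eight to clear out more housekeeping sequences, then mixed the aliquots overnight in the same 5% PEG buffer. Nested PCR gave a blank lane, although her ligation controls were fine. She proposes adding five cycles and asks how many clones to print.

Repeat the hybridizations, and this time bring the PEG up from 5% to 15% at the moment the aliquots are mixed. A long first incubation is useful only when the second is pushed harder.

The blank lane is consistent with stalled annealing. During the first incubation, the single-stranded concentration of an abundant fragment drops to about 1/(kt), with k the reassociation rate constant and t the elapsed time. After 40 hours, the survivors find partners very slowly. They must nevertheless pair across the two aliquots, because exponential amplification needs both adapters on one molecule. In unchanged buffer, too few may do so to give any library, so five more cycles cannot be trusted to help. Additional watered-root cDNA would supply no tagged strands. PEG addresses the cause by increasing effective DNA concentration.

For the repeat, she should put about 10 ng of each ligated aliquot with a 60-fold excess of watered-root cDNA in its own 5 µl reaction containing 5% PEG 6000–8000. After denaturation under oil, both stay at 68 °C for about 45 hours. She then unites them, with no further denaturation, and adds V × (15 − 5)/(S − 15) of stock, where V is the combined volume and S the stock percentage. For 10 µl and 55% stock, that is 2.5 µl. A further 24 hours of hybridization is followed by dilution, end filling and nested suppression PCR.

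Constant PEG can fail beyond roughly 18 hours, but that boundary is not established for barley. She should therefore include shorter first incubations, running every duration at both final PEG levels. Her usual eight hours remains the fallback, with weaker enrichment.

The number of clones to print can wait until a product amplifies reproducibly. Dot blots against the starting cDNA should then show a drought-specific marker rising, with abundant and rare shared transcripts evening out at low but visible levels.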